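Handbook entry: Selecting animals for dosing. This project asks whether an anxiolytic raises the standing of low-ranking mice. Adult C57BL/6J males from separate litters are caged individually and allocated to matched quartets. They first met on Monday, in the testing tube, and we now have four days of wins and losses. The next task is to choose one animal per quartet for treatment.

Ordinarily you would dose the most frequent loser, but strangers meeting only in tubes keep changing places, which could mimic a drug effect.

1. First give each pair two resident-intruder sessions, one per home cage, lasting 30 to 60 minutes. Territorial experience appears to establish rank.
2. Divide each male's defensive time by the pair's total, because higher shares predict lower standing. Attacks and matched weights do not.
3. Repeat tube tournaments daily for at least a week to obtain a baseline.
4. Dose only after four unchanged round robins. Other laboratories report mixed outcomes, so check every quartet.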